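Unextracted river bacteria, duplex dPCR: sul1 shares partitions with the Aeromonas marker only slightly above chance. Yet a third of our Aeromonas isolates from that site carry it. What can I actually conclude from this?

You can conclude that few Aeromonas marker copies were detectably linked to sul1 in that sample. That doesn't show that Aeromonas lacks it, or necessarily contradict your isolates.

Culture samples a subset of the population, and a third could be a large overestimate if the isolates were few, clonal or picked from antibiotic plates. Meanwhile, PCR also counts free DNA, in which sul1 and the marker are usually separated. Abundant sul1 from other bacteria can also raise chance overlap enough to obscure real carriage.

To estimate the linked fraction, take the proportion of Aeromonas-positive partitions containing sul1, subtract the proportion among Aeromonas-negative partitions, and divide by one minus that second proportion. If the confidence interval includes a third, there is no demonstrated disagreement. Even a real excess shows only physical association, since different cells can share a particle.

Next time, wash or DNase-treat the cells, disperse clumps, and dilute until sul1 occupies under about 10% of partitions, pooling wells to get a few hundred Aeromonas positives. Also spike a sul1-positive isolate into the river water. If it shows strong linkage, low carriage in the natural population becomes credible. If it doesn't, the method is missing linkage, and the isolates remain your better evidence. In that case, check whether linkage falls with time in the PCR mix, which can lyse fragile bacteria before partitioning, though Aeromonas may well tolerate it. If it falls, try a chip that lets you load cells into the wells before adding the mix.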